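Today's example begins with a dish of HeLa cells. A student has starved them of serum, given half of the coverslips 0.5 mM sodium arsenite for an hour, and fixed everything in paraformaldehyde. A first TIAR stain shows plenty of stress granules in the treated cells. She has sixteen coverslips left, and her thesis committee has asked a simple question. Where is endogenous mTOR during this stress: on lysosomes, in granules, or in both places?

You might pick your best mTOR antibody and co-stain for both compartments. But your answer would then depend on which tube you picked, because mTOR antibodies reveal different pools. Cell Signaling clone 7C10 shows the lysosomal pool and could persuade you that mTOR never enters granules. Santa Cruz sc-1549-R shows the granule pool and could persuade you that it has left lysosomes.

So the first step, and the one that matters most, is to use both. If you cannot get sc-1549-R, screen antibodies against different epitopes on arsenite-treated cells for one that stains granules.

Second, since both are rabbit antibodies, give them separate, identically treated coverslips. Permeabilize with Triton, then pair 7C10 with LAMP1 and the granule antibody with TIAR. Do this for untreated and stressed cells, including both markers wherever host species allow.

Third, stain another pair for Raptor, the subunit specific to mTORC1. Expect arsenite to move it from lysosomes into granules while 7C10 signal stays behind. Seeing mTOR on a lysosome does not prove that the intact complex is there.

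Fourth, divide the mean signal inside each marker's mask by that in nearby cytoplasm. Keep each antibody's numbers separate, since their relative brightness cannot tell you how total mTOR is divided.

Finally, check your work. Most stressed cells should have mTOR-positive lysosomes gathered beside the nucleus, with granules outside that cluster, so name each bright spot by its marker. If granules have Raptor but no mTOR, question the antibody. Knock down mTOR to test both stains, especially the granule signal, remembering that knockdown can never reveal a pool you failed to stain. Depleting RagA and RagB should also turn the lysosomal staining diffuse.

The evidence for this selectivity is qualitative. Epitope accessibility is an untested explanation, and cross-reactivity remains possible, so recheck the patterns whenever you change the cells, stress or fixative.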